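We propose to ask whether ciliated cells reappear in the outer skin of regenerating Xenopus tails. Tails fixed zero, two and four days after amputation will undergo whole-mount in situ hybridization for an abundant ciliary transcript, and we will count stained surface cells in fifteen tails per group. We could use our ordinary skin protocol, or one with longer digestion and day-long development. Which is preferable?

Reviewer's comment: Comparing open wounds with healed ones raises the question of reagent entry, because a target under a covering can look absent. In these tails, epithelium closes over the cut notochord within a day, and ordinary staining can then miss its transcripts. That may well happen in your specimens.

To distort your answer, however, it would have to hide something that you count. Your cells face the solution at every time point, and an unstained notochord beneath them changes no score. Use the ordinary skin protocol for all three groups, with your usual sense control, and count as proposed.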